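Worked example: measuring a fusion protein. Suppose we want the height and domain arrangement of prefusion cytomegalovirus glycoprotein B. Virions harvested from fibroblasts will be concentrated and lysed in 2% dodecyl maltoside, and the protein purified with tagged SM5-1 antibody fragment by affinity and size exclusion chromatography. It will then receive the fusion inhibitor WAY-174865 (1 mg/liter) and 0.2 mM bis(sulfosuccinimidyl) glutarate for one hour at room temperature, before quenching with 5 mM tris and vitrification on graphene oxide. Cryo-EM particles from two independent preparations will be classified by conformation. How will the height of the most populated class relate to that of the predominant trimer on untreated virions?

The obvious reading is that the heights will match. Most glycoprotein B on intact virions is in the compact prefusion form, and the sample receives both an inhibitor and a crosslinker to hold that shape.

What could undo this is the order of the steps. Prefusion glycoprotein B is metastable, and its membrane-proximal and transmembrane regions help restrain it in the envelope. Detergent removes that support, allowing it to refold into the much more stable postfusion form. Here it spends hours in lysis and chromatography before meeting either stabiliser. SM5-1 offers little protection because it binds both conformations.

Refolding is effectively irreversible, so the inhibitor cannot restore the original shape, and the crosslinker will fix whatever is present. Classification might recover a few surviving prefusion particles, but agreement between preparations would offer no reassurance, since both undergo the same conversion.

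The most populated class will therefore very probably be the postfusion rod, roughly 16 to 17 nm tall, against roughly 11 to 13 nm for the predominant trimer on virions. Its domain arrangement will also be different. To measure the prefusion form, add the inhibitor to intact virions, crosslink before adding detergent, and keep the inhibitor present throughout purification.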